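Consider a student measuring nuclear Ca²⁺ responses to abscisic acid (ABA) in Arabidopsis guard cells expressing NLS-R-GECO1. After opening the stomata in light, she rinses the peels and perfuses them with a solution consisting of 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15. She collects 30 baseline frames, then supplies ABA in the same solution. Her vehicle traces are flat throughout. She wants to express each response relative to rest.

Most people would first average the baseline frames to obtain F₀ and calculate (F − F₀)/F₀. Here that is correct. Trouble arises when the baseline is recorded in full stomatal opening buffer, whose 20 µM CaCl₂ can drive nuclear fluctuations despite 50 mM KCl. Those fluctuations add peaks and raise F₀, shrinking normalized amplitudes. This student's perfusion solution contains no added calcium, so that trigger is absent, as her flat vehicle traces confirm. She should keep her recordings and normalize each nucleus to its own baseline mean as usual.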